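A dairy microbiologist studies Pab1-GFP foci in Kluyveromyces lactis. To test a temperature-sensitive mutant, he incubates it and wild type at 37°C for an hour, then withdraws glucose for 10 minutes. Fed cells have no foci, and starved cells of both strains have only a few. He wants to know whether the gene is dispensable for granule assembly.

**Does the similarity show that the gene is dispensable?**

No. In Saccharomyces cerevisiae, an hour at 37°C can suppress starvation granules. Similar suppression here could conceal a defect.

**What should he change?**

He should reduce heating, trying 10 minutes in prewarmed 37°C medium or an hour at 33°C, and confirm inactivation. Longer starvation could let granules resolve.

**Will those timings transfer?**

They are unestablished in this species. He should heat wild type for 0, 10, 20, 30 and 60 minutes, accepting only holds that leave its starvation response nearly intact.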